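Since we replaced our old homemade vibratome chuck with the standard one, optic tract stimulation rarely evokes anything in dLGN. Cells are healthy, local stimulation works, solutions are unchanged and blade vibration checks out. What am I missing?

You've most likely lost your cutting angle. The homemade chuck probably had a tilt, deliberate or not, that kept the optic tract and its route into dLGN within one slice. A few degrees can sever those axons while leaving healthy cells and normal local responses.

If you still have the old chuck, cut one brain on it, which is the quickest test. Measure its face relative to the blade's cutting plane in both axes, then copy any slope with a wedge of 4% agar or plastic. If it's gone, use old slice photographs as your guide and start from the Turner and Salt parasagittal preparation. Separate the hemispheres about 3 to 5° off the sagittal plane, angled 10 to 25° outward, and glue the cut medial face down. Trying angles about 5° apart on the two hemispheres saves animals. Judge each by the maximal evoked current in several cells at the same stimulation distance, since a slice can contain both tract and dLGN with few intact axons between them. In mice, expect only one or two well-connected 250 to 300 µm slices per hemisphere, so keep them in order.

To locate the problem, hold a relay cell near the tract and step the stimulating electrode away along it:

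- If responses vanish abruptly with distance, the fibers are leaving the slice, so adjust the wedge. Check the block's rotation too, since the new chuck may present it differently to the blade.
- If the tract looks torn or lifted from the thalamus, the block may be moving during cutting. Use a thin film of glue on a dry plate and add an agar backstop.
- If only an occasional slice works at long range, you may be splitting the useful level between sections. Set your first cut by landmarks, since the chuck height may have changed.

Meanwhile, cut at 350 µm and stimulate where the tract enters dLGN. This risks recruiting corticothalamic fibers, so check paired pulses at 50 to 100 ms: retinal inputs depress, while cortical inputs facilitate. Once an angle works, make a permanent wedge and mark its orientation.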